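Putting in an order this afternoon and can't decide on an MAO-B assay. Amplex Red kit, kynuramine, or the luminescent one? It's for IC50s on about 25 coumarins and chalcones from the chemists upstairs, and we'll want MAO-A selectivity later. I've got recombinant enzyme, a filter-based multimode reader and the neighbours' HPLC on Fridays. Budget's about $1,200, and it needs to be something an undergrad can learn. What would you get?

I'd get the luminescent one, MAO-Glo, provided your reader has a luminescence mode. Many coumarins fluoresce and chalcones absorb in the near UV, which compromises plate-based kynuramine readings, while phenolic compounds can interfere with Amplex Red's peroxidase step. MAO-Glo is easy for an undergrad and also handles MAO-A.

- Order enough for about 1,000 wells, covering eight-point duplicate curves, a repeat and controls. Check the price against your budget, since running 25 µL reactions in white half-area plates halves the kit you need.
- Add selegiline or safinamide as the MAO-B reference, and clorgyline for MAO-A later.
- Buy a little kynuramine too, so you can confirm the best five compounds on Fridays by measuring 4-hydroxyquinoline by HPLC.

Run the substrate near its Km, about 4 µM for MAO-B and 40 µM for MAO-A, so selectivity ratios are comparable. Incubate for an hour at room temperature, add an equal volume of detection reagent, and read after twenty minutes.

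Some chalcones inhibit luciferase, so also add each compound to a finished control reaction along with the detection reagent. A drop in signal there means interference.

If you lack luminescence or the quote is too high, run kynuramine by HPLC throughout, freezing stopped reactions until Friday. It is cheap and reliable, but will take several weeks.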